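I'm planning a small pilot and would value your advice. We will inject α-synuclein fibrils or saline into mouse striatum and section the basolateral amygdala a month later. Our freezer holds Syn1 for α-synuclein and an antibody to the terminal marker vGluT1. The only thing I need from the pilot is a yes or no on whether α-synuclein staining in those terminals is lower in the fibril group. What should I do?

Each terminal's brightness comes from the antibody bound inside it, and averaging across terminals gives a staining level for the animal. In mouse basolateral amygdala one month after striatal seeding, that level falls by roughly a third with Syn1, and similarly with Syn9027, which binds a different part of the protein.

The two part company when you ask how many terminals remain positive, with Syn1 giving about a quarter and Syn9027 about three quarters. That would matter for a claim that terminals had emptied. You are asking only whether staining goes down, and both give the same answer to that, whatever lies behind their different counts.

Stain the fibril and saline sections together, include a negative control, and image everything at the same settings. Outline terminals using vGluT1 alone, measure Syn1 intensity, and subtract background. Average within each mouse and compare groups with the mouse as the unit. The percent fall is 100 × (1 − fibril mean / saline mean).

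Go ahead with the Syn1 you have, and describe any drop as reduced staining.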